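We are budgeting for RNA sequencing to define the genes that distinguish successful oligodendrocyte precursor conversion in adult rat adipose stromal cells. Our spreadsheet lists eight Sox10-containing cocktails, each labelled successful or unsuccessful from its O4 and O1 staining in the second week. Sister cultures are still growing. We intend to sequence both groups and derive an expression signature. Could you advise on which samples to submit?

Staining like yours arises when Sox10 induces O4 and expands partly changed cells, while O1, like CNPase, MBP and MOG, is there from the outset. Your signature could therefore describe little more than Sox10 activity.

Relabel the cocktails before sequencing. Conversion first becomes visible after three to four weeks, so stain sister cultures at four and six for myelin-associated glycoprotein (MAG), an early marker here that unmodified cells lack. Score the percentage combining MAG with a small soma and branches. Submit high and low scorers alongside age-matched Sox10-only and vector-only controls.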